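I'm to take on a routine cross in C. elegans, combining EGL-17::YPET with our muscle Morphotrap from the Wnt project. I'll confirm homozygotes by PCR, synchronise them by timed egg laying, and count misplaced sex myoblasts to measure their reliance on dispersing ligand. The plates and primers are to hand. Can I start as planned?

My checks establish that both components are present, but not that one acts on the other. A binder proven on one tagged protein can leave another untouched, and the resulting lack of effect passes for biology. I'd count no misplaced cells and infer no reliance on dispersal.

That is the known outcome for this pair. Morphotrap on muscle doesn't visibly collect EGL-17::YPET, although the tag is suitable, and the failure is unexplained.

I'll change the cross to bring in one copy of muscle-expressed EGL-15(5A), the receptor isoform for this ligand. It should misplace only about half the myoblasts, so counts won't be enough. Before interpreting them, I'll confirm that ligand appears on muscle near the source only with the sink, and that correctly positioned myoblasts contain less than those of stage-matched controls.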